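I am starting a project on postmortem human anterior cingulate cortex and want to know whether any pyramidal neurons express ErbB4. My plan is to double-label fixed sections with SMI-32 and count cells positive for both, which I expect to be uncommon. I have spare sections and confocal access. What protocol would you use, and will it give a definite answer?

Require both pyramidal shape and support from a second marker. In rhesus areas 24 and 46, SMI-32 labels dendrites of some large multipolar ErbB4-positive cells, so rare overlap can mislead. They are probably interneurons, but could be atypical or obliquely cut excitatory cells. Whether human cortex behaves similarly is unsettled, so check for them, starting from the rhesus conditions.

1. Combine mouse SMI-32 at 1:2000 with rabbit anti-ErbB4 mAb-10 at 3 µg/ml.
2. On separate sections of the same area, combine rabbit anti-neurogranin at 1:2000 with mouse anti-ErbB4 mAb-77 at 3 µg/ml. This gives weaker ErbB4 staining, so confirm that any large cells remain visible. Alternatively, try keeping one ErbB4 antibody and protocol throughout, with markers from a different host.
3. Trace double-labeled dendrites through confocal stacks, seeking a pyramidal soma and dominant apical dendrite. Leave isolated processes unclassified.
4. Because this is a new species, repeat the first stain with anti-GAD67 from a third host. Use nearby pyramidal cells and interneurons as controls, and single stains to exclude bleed-through.
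5. Read single optical planes, since GAD67-positive terminals also surround pyramidal somata. Signal inside a double-labeled soma supports interneuron identity and removes that cell from your pyramidal count. If GAD67 is absent, or no double-labeled cells reappear, identity stays unconfirmed.

No, this is not certain to give a definite answer. Neurogranin misses some principal neurons, and those sections contain different cells from the ones you traced. Judging shape is workable, but has not been shown to beat other tests.

Report pyramidal expression where shape and neurogranin both support it. Where neither does, write "multipolar neurons," keeping "interneurons" for GAD67-positive cells, and report disagreements as unresolved.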